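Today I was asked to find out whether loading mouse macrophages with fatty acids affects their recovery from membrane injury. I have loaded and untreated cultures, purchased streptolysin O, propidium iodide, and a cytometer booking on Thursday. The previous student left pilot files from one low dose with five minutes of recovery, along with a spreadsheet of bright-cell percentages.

Those percentages could miss partly sealed macrophages, which admit little dye and stay below the valley. I will gate at the 99th percentile of each condition's live no-toxin peak and look for rightward shifts or intermediate cells.

Gentle injury and long recovery could also let slow cells catch up. I will therefore try 50–300 ng/ml, allow one to two minutes at 37 °C with calcium, then chill and stain, holding gates fixed across doses. Calcium-free tubes will test whether wounding is equal. This approach has mixed support across labs, so I will check it by imaging attached macrophages.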